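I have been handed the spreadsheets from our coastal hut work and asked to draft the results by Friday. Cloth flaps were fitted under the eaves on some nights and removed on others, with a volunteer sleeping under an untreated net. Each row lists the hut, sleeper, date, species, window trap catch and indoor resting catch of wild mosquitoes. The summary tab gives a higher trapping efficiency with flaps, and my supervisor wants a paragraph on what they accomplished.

These numbers come from mosquitoes that first got inside and then either stayed or entered the trap. Escapees were never counted. Flaps could obstruct the way in as well as the way out, so I cannot take efficiency, T/(T+R), at face value. A shrinking room count, R, lifts it even when the trap count, T, goes nowhere.

I will therefore start with T, R and their sum per hut-night, keeping anophelines apart from culicines. For each I need a flaps-to-open ratio and its interval, adjusted for hut, sleeper and date. Dividing the pooled trap ratio by the pooled room ratio gives the efficiency's odds ratio, which shows me which count drove the change.

If T is level or down and R has fallen, my paragraph will say that fewer mosquitoes were found indoors, without a demonstrated gain in capture. Restricted entry stays a possibility, since nobody measured entry. I will suggest diversion only if T grew and the sum held up. The evidence elsewhere is thin and mixed, so I must check which pattern our huts show.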